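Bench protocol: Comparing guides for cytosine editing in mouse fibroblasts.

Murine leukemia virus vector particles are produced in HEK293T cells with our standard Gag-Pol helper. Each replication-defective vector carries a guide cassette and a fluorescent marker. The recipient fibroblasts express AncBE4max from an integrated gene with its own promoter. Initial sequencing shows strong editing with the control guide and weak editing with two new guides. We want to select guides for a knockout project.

1. Compare guides at matched transduction and the same harvest time, because unequal exposure distorts their ranking. Sort marker-positive cells to exclude those that received no vector.
2. Keep the standard packaging plasmids. Native Gag codons can limit editor supply when Gag and editor are translated as one protein, and humanizing that segment is then worth testing. Here the recipients make their own editor, so this limitation cannot arise.
3. Include the control guide and untransduced cells in each run. The first confirms that the editor remains active, and the second establishes sequencing background.
4. Sequence each target in replicate cultures and score the intended stop codon, since other C-to-T changes may leave the protein functional.
5. For weak guides, verify the cassette and check the target cytosine's position and neighboring bases. The editing window and sequence context both affect conversion.
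6. Choose the guides that reproducibly give the most intended product with few byproducts, and redesign the others. With exposure matched, the ordinary reading of differences between guides and sites is appropriate.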